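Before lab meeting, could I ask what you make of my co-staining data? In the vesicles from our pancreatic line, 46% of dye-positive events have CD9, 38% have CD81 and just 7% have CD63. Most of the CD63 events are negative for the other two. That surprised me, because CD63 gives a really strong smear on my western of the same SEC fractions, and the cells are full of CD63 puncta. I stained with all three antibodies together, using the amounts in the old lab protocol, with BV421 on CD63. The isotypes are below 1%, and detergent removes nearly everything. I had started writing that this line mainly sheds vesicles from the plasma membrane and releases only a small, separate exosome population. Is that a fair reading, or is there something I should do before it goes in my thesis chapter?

I'd hold that sentence, because you may be underdetecting CD63. The inherited antibody amount and staining volume may not suit your prep, bulky BV421 can compete for space with the other antibodies, and your violet channel may miss vesicles with few copies. Isotypes and detergent test for none of these.

Titrate CD63 alone, from about a quarter to four times your usual amount at fixed particle input, then compare it with the cocktail. Also try a quarter of the vesicles and, if your reaction is small, 100 µL at the same antibody concentration. Small, crowded reactions can undercount CD63 while sparing CD9 and CD81, even when the titration looks flat. Use conditions where more antibody, more volume and fewer vesicles no longer raise the percentage. If it is higher alone, suspect steric hindrance or compensation, and try adding CD63 first. Also try it on PE or APC, ideally with a known CD63-rich prep. Spin the antibody first and run antibody-plus-dye blanks, since aggregates can masquerade as single positives.

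If it stays near 7%, the result is plausible. A western can't be converted into a fraction of vesicles, the smear reflects glycosylation, and puncta are normal for an endolysosomal protein. CD63 could also sit on vesicles too small to trigger. Capturing with CD63 beads and blotting for CD9 and CD81 would test the separation independently.

Even then, tetraspanins alone don't establish origin. For lab meeting, I'd say, "CD9 and CD81 predominated among detectable vesicles, with CD63 on a smaller, largely separate subset, pending staining validation." Keep plasma membrane shedding as a hypothesis for your discussion.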